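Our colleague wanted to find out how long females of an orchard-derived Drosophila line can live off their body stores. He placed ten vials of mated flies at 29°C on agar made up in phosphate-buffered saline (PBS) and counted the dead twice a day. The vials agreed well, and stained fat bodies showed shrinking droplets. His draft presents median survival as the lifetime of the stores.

Rerun the assay on the holidic diet's mineral base before making that claim. Females in particular die earlier on PBS, so his figure could be days too low. Shrinking droplets show that fat is being used, but not that it has run out.

A litre takes 20 g agar, autoclaved in water and cooled to 60°C. Sterile buffer contributes 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separate stocks contribute 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. He should cross-check these quantities, renew vials every two days and allow for survival of up to about ten days.

The evidence is too narrow to supply a factor for correcting his old median. He should test this line simultaneously on PBS, water agar and the base with and without acetic acid, matching pH. Any claim of exhaustion also needs triglyceride and glycogen readings near death, and the revised figure applies only to the conditions tested.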